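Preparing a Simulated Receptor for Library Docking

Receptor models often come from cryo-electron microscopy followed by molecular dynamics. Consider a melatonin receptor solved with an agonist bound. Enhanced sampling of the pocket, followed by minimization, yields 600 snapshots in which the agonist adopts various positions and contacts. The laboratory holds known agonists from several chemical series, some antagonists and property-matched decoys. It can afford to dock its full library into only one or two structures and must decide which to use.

It seems natural to retain the snapshots that best reproduce the experimental pose. However, screening uses only the cavity that the ligand leaves behind. A cavity formed around an inverted ligand, or one lacking a hallmark contact, can be the best at recognizing other series. A cavity formed around the correct pose can perform worse than the deposited structure. Snapshots should therefore be selected for variety and judged by docking known compounds.

First, normalize the docking and protein-quality scores, sum them with equal weights, and retain about 25 snapshots. Apply no pose criterion.

Second, describe these and the experimental complex with interaction fingerprints. Each pocket residue receives bits for hydrophobic and aromatic contacts, ionic contacts of each sign, and strong and weak hydrogen bonds as donor or acceptor. Cluster hierarchically using the Jaccard distance, d = 1 − (bits set in both / bits set in either). Begin with a cutoff of 0.6 and consult the dendrogram to reach a handful of groups.

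Third, and most importantly, advance the best-scoring snapshot of every group, including groups of one. Test small groups in full where affordable, because lower-ranked members sometimes win.

Fourth, set some agonists aside. Dock the rest, with the decoys and antagonists, into each candidate and the deposited structure, taking the best of three runs. Evaluate agonists against decoys and against antagonists separately, using 100 × (A − 1/3)/(2/3). Here A is the area under true-positive rate versus the square root of false-positive rate, and chance scores zero.

Finally, calculate each series' enrichment at 1%, 5% and 10% as its fraction recovered over the library fraction selected. Pockets favor the chemotype that shaped them, so one series may account for an apparent improvement. Adopt whichever structure best covers the desired chemistry, even the unrefined one.

This practice rests on limited retrospective work with crystal structures, so confirm the choice on the agonists set aside. Where known actives are too few, fingerprints alone cannot identify a winner.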